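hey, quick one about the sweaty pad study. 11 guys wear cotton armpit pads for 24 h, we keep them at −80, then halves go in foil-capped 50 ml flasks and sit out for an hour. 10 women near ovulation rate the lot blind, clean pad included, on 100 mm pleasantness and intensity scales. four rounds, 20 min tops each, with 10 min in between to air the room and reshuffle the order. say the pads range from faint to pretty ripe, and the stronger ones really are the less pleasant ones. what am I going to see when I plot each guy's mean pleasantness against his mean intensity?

Let's follow a pad through and see what could bend the plot. Storage at −80 largely halts bacteria and slows evaporation, and an hour is plenty for half a pad to thaw and scent a small flask. Glass and foil add almost no smell. Cotton holds back some odorants and has a faint smell of its own, but everyone gets the same cotton, and the clean pad shows us that baseline.

Next we lift the foil and sniff, about 40 times per flask if everyone shares a set. Each opening loses some headspace, but the pad holds a reservoir of sweat acids and other fairly involatile odorants that replenishes it. Noses adapt too, but twelve samples in 20 minutes allows up to 100 seconds each, with ten minutes of recovery between rounds. Reshuffling spreads what remains across the men. To erase the pattern, we would need the ripe pads to fade until they resembled the faint ones, whereas we are likely to get a modest drop in intensity. Plotting rounds one and four separately would show how much.

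So, with intensity along the bottom, we should see eleven points sloping downward, with faint men near neutral or mildly pleasant at the upper left and ripe men at the lower right. Each point averages 40 ratings, so the trend should be clear, with some scatter because equally strong men can smell different. The clean pad should sit at the far left, around neutral, and we leave it out of the fit.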